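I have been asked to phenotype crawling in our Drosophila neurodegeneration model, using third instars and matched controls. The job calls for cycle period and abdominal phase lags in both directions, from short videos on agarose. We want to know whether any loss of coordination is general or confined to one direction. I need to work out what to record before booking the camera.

Ordinary third instars devote less than 1% of their time to backing up, and rarely manage more than two waves in a row. If I just film and wait, even my controls will supply hardly any consecutive backward cycles. A floss tie around the thorax induces runs, put at 3–10 waves by those who use it.

I cannot assume that our model will respond or tolerate it, so I will pilot about ten larvae per genotype, filming each for 2 min untied, 2 min tied and 2 min freed. I will knot one filament of dental floss around the thorax, aiming at first for an indentation with no cut. I need bouts of three or more backward waves, followed by a return to that larva's usual crawling once freed. If that fails, I will vary position and tightness on fresh animals, keeping repeated head touch as a fallback to test.

In the main experiment, forward recordings come first, without floss. Then I will tie each larva and leave the loop in place. For both recordings, I will use a dish coated with 0.8% agarose, invert it, wait 30 s and film the denticle bands for 1–2 min at 30 frames per second.

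Tracking bands A1–A8 by hand gives me seven spacings, which represent segments A1–A7 and tell me nothing about the thorax. Each segment's multitaper coherence with A7, at the dominant frequency, gives its phase. That fraction of a cycle times the period gives its delay. I will keep period and phase separate, because a slow larva could still be well coordinated.

My figures will say "induced backward crawling", since it has yet to be shown to match the spontaneous kind, and will list the fraction responding in each genotype. I will book the first session for the tying pilot in both lines.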